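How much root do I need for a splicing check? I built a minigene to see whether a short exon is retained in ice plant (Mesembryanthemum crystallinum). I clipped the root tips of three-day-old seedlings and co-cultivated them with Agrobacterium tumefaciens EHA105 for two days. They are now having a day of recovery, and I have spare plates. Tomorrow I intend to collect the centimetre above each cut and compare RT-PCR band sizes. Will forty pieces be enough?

Best answer: Collect the cotyledons instead. In seedlings this young, EHA105 gives transient expression mainly in cotyledons, occasionally in hypocotyls, and at no level that GUS staining detects in roots. Clipping the root makes more seedlings express, but the wound does not tell you where they will do it. Forty root pieces could give you an empty lane from a perfectly good minigene, and whole seedlings would probably dilute the transcript.

Weigh some spare cotyledon pairs and divide your target tissue mass by the mass per pair. That is your number of seedlings per tube, provided you stay below column capacity. Expect roughly three quarters to contribute expressing cotyledons. Cut, blot and freeze at once.

Run a plant reference transcript, a no-RT control and a plasmid control, since leftover construct DNA can resemble unspliced RNA.

The organ pattern rests on limited staining evidence, and RT-PCR might find traces in roots. Confirm it by staining whole seedlings infected in parallel with intron-containing GUS, which bacteria cannot splice. If only your reference amplifies, look at those before redesigning anything.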